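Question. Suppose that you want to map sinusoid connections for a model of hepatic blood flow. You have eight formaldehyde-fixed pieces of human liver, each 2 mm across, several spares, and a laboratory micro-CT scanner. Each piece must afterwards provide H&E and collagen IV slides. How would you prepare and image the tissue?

Model answer. The task is to distinguish fine spaces from their walls using a fairly weak source. An image shows a boundary only when the difference across it exceeds the noise, so a filling that resembles the walls can hide channels however small the voxels are.

Routine embedding fills sinusoids with wax, which is only about 0.45 g/cm³ less dense than protein. This is probably one reason why liver can scan poorly. Missed channels would make the modelled network too sparsely connected.

Unstained paraffin can nevertheless show cellular detail, and results differ between laboratories, so I would pilot it first, with a narrow core, a long scan, drift correction and phase retrieval. I would check the slices against stained sections from that core.

If sinusoids could not be followed, I would try freeze-drying a fixed, unstained spare, since air roughly triples the density step. After scanning, it can be rehydrated and embedded for both stains. Architecture largely survives, but volume can fall to about 30%, so I would measure each piece before and after drying, and validate channel diameters separately before putting them into the model.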